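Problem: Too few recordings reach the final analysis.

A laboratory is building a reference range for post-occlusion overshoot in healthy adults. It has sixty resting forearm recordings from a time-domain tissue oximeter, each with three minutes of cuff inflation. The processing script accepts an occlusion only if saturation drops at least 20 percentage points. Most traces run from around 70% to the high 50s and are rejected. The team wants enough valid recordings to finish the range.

Likely cause: The acceptance rule may belong to another instrument. Time-domain readings from brachioradialis, at 2.5 cm separation under about 4 mm of fat, fall roughly 4 points per minute. The expected drop is rate times duration, or about 12 points here. Continuous-wave oximeters and oxygen-consumption calculations can suggest around 2.5 times that, and deeper sensing does not guarantee a steeper fall.

Remedy: Suspend the 20-point rule before repeating any sessions, because it selects unusually fast desaturators and could bias the range. Accept occlusions on documented loss of finger pulse or blood flow, and flag those lacking that evidence as unverified. Fit the first minute of each trace, treating 3 to 5 points per minute as typical without making it a pass band. The evidence for these values is narrow, so check them with verified occlusions on your own device and muscle.

Do not fill the shortfall with another monitor's recordings until you have plotted paired differences against means across the whole test and checked for clipped overshoots.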